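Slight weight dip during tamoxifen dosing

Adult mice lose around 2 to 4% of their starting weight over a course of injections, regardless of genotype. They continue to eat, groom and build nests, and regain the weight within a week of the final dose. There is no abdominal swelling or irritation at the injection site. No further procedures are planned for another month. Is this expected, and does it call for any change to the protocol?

A dip of 2 to 4% is expected during tamoxifen dosing and calls for no change to the protocol. Tamoxifen briefly reduces appetite, and repeated handling and oil injections can add to that. Seeing it in all genotypes points to the dosing itself, while normal grooming, nesting and recovery within a week show that the mice are tolerating it well. A month leaves ample time before the next procedure.

Keep weighing on each injection day, then a couple of times over the following week. Moistened chow on the cage floor is an optional help, provided all groups get it. Continue giving controls the same tamoxifen course, and take a fresh baseline weight before the next procedure.

I would only pause and speak to the veterinary staff if a mouse approached 10% loss, kept losing weight after the course, or became hunched, lethargic or swollen in the abdomen. Your approved protocol's limits take precedence if they are stricter.

It is worth recording the usual dip and recovery time in the protocol, so that whoever doses next knows what normal looks like.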